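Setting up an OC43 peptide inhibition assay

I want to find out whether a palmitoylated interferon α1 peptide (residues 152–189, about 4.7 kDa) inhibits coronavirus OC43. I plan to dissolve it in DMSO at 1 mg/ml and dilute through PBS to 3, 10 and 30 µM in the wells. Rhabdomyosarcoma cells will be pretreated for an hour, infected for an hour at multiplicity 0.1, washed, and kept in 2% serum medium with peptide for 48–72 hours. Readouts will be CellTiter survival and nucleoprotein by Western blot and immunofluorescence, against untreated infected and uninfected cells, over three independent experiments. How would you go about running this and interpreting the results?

The stock concentration determines what else reaches the cells. At 4.7 kDa, 1 mg/ml is about 213 µM, so wells containing 3, 10 and 30 µM peptide will also contain about 1.4%, 4.7% and 14% DMSO. Diluting through PBS cannot change these figures, because peptide and solvent are diluted together. Cultured cells generally tolerate roughly 0.1–0.5% for several days. The lowest dose could therefore alter cell behaviour, the middle dose is likely to be substantially toxic, and the highest should kill most cells.

CellTiter responds to metabolically active cells, while nucleoprotein accumulation requires cells healthy enough to support replication. Even a completely inactive peptide would thus give a dose-dependent fall in nucleoprotein, resembling inhibition. Survival would probably collapse at the upper doses, hiding any real protection. Untreated controls cannot separate these effects, and a matched 14% vehicle control would only confirm that the culture had been destroyed.

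The palmitoylated peptide could also aggregate or damage membranes at tens of micromolar. That is less certain than the solvent problem and can be checked through visible precipitation and the viability of treated, uninfected cells.

As written, the experiment would mainly measure DMSO toxicity, so the stock must change first. A 10 mM stock, about 47 mg/ml, gives 0.3% DMSO at 30 µM. If that will not dissolve, use a compatible aqueous formulation or lower the top dose; the present stock reaches only about 1 µM at 0.5% DMSO. Equalise solvent across all wells, include infected and uninfected vehicle controls, and test each peptide dose without virus, ideally alongside a palmitoylated scrambled peptide. Normalise blots to a loading control and score immunofluorescence as the percentage of cells infected. Inhibition is supported when nucleoprotein falls and survival improves relative to infected vehicle wells, at doses that leave uninfected cells healthy.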